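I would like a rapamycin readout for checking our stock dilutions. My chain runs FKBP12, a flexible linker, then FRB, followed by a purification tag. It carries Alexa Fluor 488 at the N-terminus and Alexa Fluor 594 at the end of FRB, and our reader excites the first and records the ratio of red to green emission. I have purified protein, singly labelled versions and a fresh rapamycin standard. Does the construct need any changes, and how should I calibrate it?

Keep the construct and calibrate it as it is. Domain order and a second dye become a concern when the signal is one dye brightening as it escapes tryptophan quenching. In that case the tryptophan-rich domain should follow a single N-terminal dye, since another dye may add quenching that binding never releases. You are exciting a donor and reading a ratio with an acceptor, which makes this a FRET sensor. It needs both dyes, and tryptophan counts give you no reason to reorder it.

1. Check labelling by absorbance, correcting for each dye's contribution at 280 nm. Chains that lack an acceptor dilute the ratio change.
2. Choose a sensor concentration that reads well above background, ideally below the expected midpoint, and hold it constant.
3. Use the donor-only protein to measure green emission leaking into the red channel. Use the acceptor-only protein to measure direct excitation of the red dye.
4. Prepare replicate rapamycin dilutions from well below the expected midpoint up to saturation. Match the solvent in every well, and include solvent-only controls and buffer blanks.
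5. Incubate at a fixed temperature until the readings stop changing, then record both channels.
6. Subtract the blanks, correct the red channel for leakage and direct excitation, and divide red by green.
7. Fit the ratio against concentration with a four-parameter logistic curve, and confirm that both plateaus are covered.
8. Dilute your stocks onto the steep part of the curve, interpolate, and multiply by the dilution factor. Two different dilutions should give the same answer.

If transfer changes on binding, the two channels should move in opposite directions. Should the ratio barely move, adjust the dye positions or linker length, since transfer depends on the distance and orientation between the dyes.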